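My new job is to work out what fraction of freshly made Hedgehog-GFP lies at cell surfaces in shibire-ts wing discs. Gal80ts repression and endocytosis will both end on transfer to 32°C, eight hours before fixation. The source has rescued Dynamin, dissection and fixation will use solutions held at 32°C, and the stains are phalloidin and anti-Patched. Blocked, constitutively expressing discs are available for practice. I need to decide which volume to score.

The obvious fear is that endocytosis restarts on the bench, but these discs will stay warm until they're fixed.

What bothers me more is defining a search region on specimens with a different past. A trap closed on a long-running process can catch material that was there beforehand, and it has a larger supply to draw on. A trap closed as production begins catches only newcomers. A region drawn around the first catch could miss the second.

My practice discs are the long-running case, with Hedgehog already spread through the tissue. Their brightest feature would tempt me to draw a basal slab. Applied to the induced discs, that slab would exclude much of the protein, and I'd report a surface fraction for an unrepresentative remainder.

I couldn't have deduced where the rest would be, but for Hedgehog it's known. Protein switched on with the block appears as apically biased puncta, some of them basolateral, and lacks the basal membrane buildup seen after constitutive expression. Whether that buildup comes from old protein or from dose is unsettled. Either way, I can't use it to place my scoring region.

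I'll score the whole thickness of the receiving epithelium, from stacks spaced at 0.5 µm that take in the lumen. Thresholds will come from uninduced discs, with 0.03 µm³ as my first volume cutoff. Since a punctum needn't be an endosome, I'll judge each against cortical phalloidin and Patched in orthogonal views. With a good block, I expect roughly nine in ten at the surface, and no cytoplasmic particles positive for both Hedgehog and Patched.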